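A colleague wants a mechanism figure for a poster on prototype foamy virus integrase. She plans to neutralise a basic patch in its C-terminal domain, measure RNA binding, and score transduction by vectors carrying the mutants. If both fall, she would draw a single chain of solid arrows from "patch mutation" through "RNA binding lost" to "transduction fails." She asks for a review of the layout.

The last arrow claims more than these assays can show. In HIV-1 integrase's isolated C-terminal domain, basic-patch mutations impair INI1 and TAR RNA binding about equally. If that comes from a protein mimicking RNA, her patch could serve two partners too. She should test her domain's known partners directly, using triplicate pull-downs at equal, subsaturating input beside wild type and any binding and nonbinding controls. A solid RNA arrow requires a selective mutant or independent evidence. For this poster, draw separate arrows from the mutation to each measured defect.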